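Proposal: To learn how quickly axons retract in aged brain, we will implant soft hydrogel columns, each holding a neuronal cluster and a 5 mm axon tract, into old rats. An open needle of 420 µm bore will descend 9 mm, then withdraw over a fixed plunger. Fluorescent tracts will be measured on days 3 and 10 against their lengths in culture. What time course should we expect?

Review: The measurement assumes that each tract arrives at its cultured length, yet it travels in a tube driven mouth first through soft material. Such a tube can take in what lies ahead, squeezing its contents against whatever blocks the rear.

Here brain can enter the bore and push neurons and axons towards the plunger before withdrawal begins. Some tracts may therefore be short from the outset, giving an apparent burst of retraction by day 3 that you would blame on the aged host. How often this happens, and how severely, has not been quantified.

Keep tissue out during descent with a breakaway sheath. Heat-seal closely fitting polymer tubing, trim the seal to 0.5 mm, and make three lengthwise cuts through it. Check in gel that it survives insertion but tears with a gentle pull. Slide a sterile sheath over the loaded needle, descend, fix the needle, and pull the sheath up to open it. Only then withdraw both over the stationary plunger. Add a few rats euthanised immediately, so that your starting length is measured in the brain.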